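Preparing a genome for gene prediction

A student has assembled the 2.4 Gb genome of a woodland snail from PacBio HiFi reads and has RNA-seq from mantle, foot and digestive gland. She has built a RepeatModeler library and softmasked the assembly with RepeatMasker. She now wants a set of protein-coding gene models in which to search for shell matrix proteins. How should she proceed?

Long-read assemblies retain long satellite arrays, and these can pass through both programs untouched. RepeatModeler seeks interspersed families, while RepeatMasker's own tandem search targets short units. Most of the snail's tandem sequence could therefore reach the gene predictor unmasked, so she should finish the mask first.

In a copy of the assembly, she replaces interspersed repeats with N to avoid counting them twice. She runs Tandem Repeats Finder on each scaffold with `2 7 7 80 10 50 500 -d -h -l 10`, raising the maximum period from 500 to 2000 if that appreciably increases coverage on a test chromosome. She converts the hits to zero-based BED, merges them with all RepeatMasker intervals, and applies this union to the original assembly with `bedtools maskfasta -soft`.

That file goes to the predictor, and union length divided by assembly length gives the repeat content. The benefit to prediction accuracy is unmeasured, so she should use her RNA-seq to confirm that the added mask largely spares coding exons.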